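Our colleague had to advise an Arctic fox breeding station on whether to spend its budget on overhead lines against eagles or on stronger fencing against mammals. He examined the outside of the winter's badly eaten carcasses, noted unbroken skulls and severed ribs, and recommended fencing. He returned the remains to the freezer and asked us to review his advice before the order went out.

Hold the order and open the foxes' mouths. A fox seized by an eagle may bite it, and the feathers can stay behind the teeth long after birds have eaten the fatal wounds. Note whether the jaws are shut, search back to the throat, and photograph any feathers before lifting them out with clean forceps. Keep them dry and separate, and have them identified, since ravens leave feathers too.

Neither of his observations justifies fencing. Eagles can kill Arctic foxes without piercing the skull and can sever ribs while feeding. Even tooth marks on the ribs would show only that a mammal fed.

He should next swab wound edges for DNA and skin the head, neck and forequarters, concentrating on the upper neck and shoulders. Talon punctures with hemorrhage mean eagle predation. Eagle feathers in the mouth mean probable eagle predation, provided nothing points to another killer. Feeding damage alone leaves the cause undetermined, and an empty mouth rules nothing out.

These signs have unknown error rates, so he should consult the station's cameras and see whether his advice holds both with and without the probable cases.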